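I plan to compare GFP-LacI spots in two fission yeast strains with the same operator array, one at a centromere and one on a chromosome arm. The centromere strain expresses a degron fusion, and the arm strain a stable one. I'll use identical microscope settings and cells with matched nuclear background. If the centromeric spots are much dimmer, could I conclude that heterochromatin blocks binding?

Unequal expression is the obvious objection, but matching the nuclear background largely deals with that.

What remains is that you are comparing binders with different lifetimes. When a molecule can be destroyed on its site, the site empties sooner than dissociation alone would allow, particularly if the grip is tight. In budding yeast, this probably explains why a degron can dim LacI spots roughly 15-fold. I would suspect the same direction in your organism, though I can't give you the size. Your centromere could look inaccessible merely because it has the short-lived label.

So no, because the same free concentration doesn't guarantee the same occupancy. Put one stable fusion in both strains, and keep the background down with a weak promoter. Measure spot intensity against background over a range of expression, and compare those curves. To test the degron itself, compare both fusions on the arm array at matched background, where any penalty should appear as dimmer spots.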